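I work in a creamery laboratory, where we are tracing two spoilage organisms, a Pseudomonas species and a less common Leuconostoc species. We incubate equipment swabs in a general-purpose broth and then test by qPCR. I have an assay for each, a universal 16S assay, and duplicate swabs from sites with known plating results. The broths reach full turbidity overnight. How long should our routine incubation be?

The usual choice is to stop at maximum turbidity, but that mostly tells you when the dominant bacteria finished growing. A minority organism may still be increasing, or may already be losing ground.

Incubate swabs from positive and negative sites individually under your routine conditions. Pellet 1 mL at the start, then every two hours from shortly before the turbidity plateau until at least six hours beyond it. Run all three assays on equal amounts of DNA, which shows each target's share of the total.

For each species, plot positive sites separately from negative ones, since numerous clean sites could hide a Leuconostoc increase. Choose the time when the two are jointly highest and clearly above the negatives, sampling for longer if either is still rising.

Do not drop Leuconostoc merely because it is nutritionally demanding in pure culture. Its curve will show whether this broth works. I cannot predict the hours for your organisms, so verify the timing and cutoffs on new swabs, and treat results as detection rather than original abundance.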